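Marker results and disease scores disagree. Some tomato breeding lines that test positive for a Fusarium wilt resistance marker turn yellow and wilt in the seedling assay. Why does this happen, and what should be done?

Most often the marker isn't reporting the resistance you need, or the assay is harsh enough to overcome it. The pattern among your controls usually shows which.

- If a resistant check with the same gene also wilts, check the race. I protects against race 1, I-2 against race 2 and I-3 against race 3, so retest with a verified isolate.
- If the race is right but that check still suffers, ease the assay. Use about a million conidia per mL, a root dip of a few minutes and 25 to 28 °C. Heterozygotes can succumb under heavy pressure.
- If checks hold but particular lines fail uniformly, the marker may have recombined away from the gene or be misleading in that background. Genotype the parents and use a gene-based marker.
- If only some plants in a line fail, suspect segregation or mixed seed. Genotype those individuals and reselect homozygotes.
- If mock plants also yellow, look for root damage, waterlogging or contaminated mix.

Repeat with about 20 plants per line, resistant and susceptible checks, and water-dipped controls. Take a leaf sample from each numbered plant before inoculation so that you can match genotype to outcome. At three weeks, cut the stems, score vascular browning and reisolate from doubtful plants. If disagreement persists in a sound assay, select on the phenotype and confirm it in the progeny.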